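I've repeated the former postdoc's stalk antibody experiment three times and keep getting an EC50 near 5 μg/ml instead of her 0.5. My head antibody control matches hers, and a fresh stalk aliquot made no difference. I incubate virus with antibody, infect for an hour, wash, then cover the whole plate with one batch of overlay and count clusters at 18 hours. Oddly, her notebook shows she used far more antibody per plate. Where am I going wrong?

My best bet is that she put antibody in the overlay, matched to each well's dilution, and your single batch has none. That would explain both her higher consumption and your normal head control. Head antibodies block attachment during the first hour. Stalk antibodies block fusion, but can also keep an infected cell from becoming a countable cluster, probably by binding new HA and limiting release and spread. Washing them away can therefore cost about tenfold in potency despite a full preincubation.

Check whether her extra antibody fits the overlay volume multiplied by the well concentrations. Then run the stalk titration both ways on one plate, with eight threefold dilutions from 50 μg/ml in duplicate and 50 to 100 foci per control well. Give half your usual overlay, and the other half equal volumes of 2× antibody and 2× overlay, keeping final trypsin the same. Repeat this with the head control. If the stalk EC50 falls toward 0.5 μg/ml, you have your answer.

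If it doesn't, look at scoring next. Stalk antibodies often shrink foci without eliminating them, so you may be counting small clusters that she excluded. Reanalyze by stained area or with her size threshold (at least five infected cells is reasonable if she recorded none), ideally alongside her old images. After that, try leaving the inoculum on under the overlay, and compare your virus passage and input with hers.

Your three consistent results are probably valid for a washout assay, so keep them and record the antibody exposure and focus definition beside each EC50.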